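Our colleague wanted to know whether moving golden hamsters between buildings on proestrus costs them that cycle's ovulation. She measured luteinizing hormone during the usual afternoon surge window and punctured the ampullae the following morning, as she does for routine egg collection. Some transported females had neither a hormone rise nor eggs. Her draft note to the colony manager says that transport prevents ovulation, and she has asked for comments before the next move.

The note should say that normally timed ovulation was disrupted. Her checks covered the expected hours and the expected location, so eggs released early and already carried toward the uterus would have escaped both. This appears to happen in some stressed mice. The evidence there is slim, and she will need to check whether hamsters behave similarly.

After the next move, she should remove each oviduct intact with its ovary and a little uterus, alongside tissue from unmoved controls. Once the controls show cumulus masses in swollen ampullae, she should examine the transported females in buffered saline. Wherever an ampulla yields nothing, she should needle open the whole tube, logging the count and location of eggs and any damage.

Eggs lower down would suggest that ovulation came early, which an earlier collection could confirm. Only two thoroughly searched, empty tubes justify "no ovulation detected," and even that allows for a delay.

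For the animals already examined, any stored ovaries can be inspected for fresh corpora lutea. Otherwise, early, late and blocked ovulation remain indistinguishable.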